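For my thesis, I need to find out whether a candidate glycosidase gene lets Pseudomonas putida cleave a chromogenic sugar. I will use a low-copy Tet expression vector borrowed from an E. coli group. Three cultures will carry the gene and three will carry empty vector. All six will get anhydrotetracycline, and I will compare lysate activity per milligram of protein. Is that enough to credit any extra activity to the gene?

Yes, it is. I would hesitate if your negative control were simply uninduced cells, since at least one Tet cassette controlled in E. coli barely shuts off in a P. putida strain. Labs report mixed outcomes, including good induction with other designs, so that control would need your particular construct checked in your host, with inducer present and absent.

Your control cells lack the gene, so they cannot express it however the promoter behaves. Run the six cultures, and attribute a reproducible excess over empty vector to your candidate.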